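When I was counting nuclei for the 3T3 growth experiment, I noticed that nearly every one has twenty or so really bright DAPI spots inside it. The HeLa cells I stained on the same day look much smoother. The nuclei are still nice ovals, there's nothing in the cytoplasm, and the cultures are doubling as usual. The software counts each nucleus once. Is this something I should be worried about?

No, that's how healthy mouse nuclei look. The spots are chromocenters, where the heterochromatin around the centromeres of several chromosomes clusters together. In mice, these regions contain large blocks of AT-rich major satellite DNA, which DAPI binds especially well, and twenty or so is typical for 3T3 cells. HeLa cells are human and don't form such prominent clusters, so their nuclei look smoother.

The number and size of the spots vary with cell cycle stage and focal plane, so expect some differences between cells. Apoptotic nuclei look quite different, becoming shrunken and intensely bright or breaking into fragments. Your oval nuclei, clear cytoplasm and normal doubling all fit healthy cultures.

Since the software counts each nucleus once, your counts are fine to use, and you can keep the same settings for the rest of the experiment. It's worth glancing at the outlines at your densest time point, when touching nuclei are hardest to separate. If the spots ever cause one nucleus to be split into several, a Gaussian blur about the width of a spot before thresholding usually fixes it.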